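The Alu repeat descends from 7SL RNA, and their sequences still look alike. Search a human genome for new Alu insertions, and perfectly normal reads from 7SL genes will offer you discoveries. Because real gene disruptions are rare, a few impostors distort the list.

Yeast geneticists face something similar when seeking stretches where a hybrid has lost one parent's sequence. Among tens of thousands of markers, short false runs appear, probably through genotyping errors, and need confirming in spores. In both searches, mistakes have far more opportunities than real events.

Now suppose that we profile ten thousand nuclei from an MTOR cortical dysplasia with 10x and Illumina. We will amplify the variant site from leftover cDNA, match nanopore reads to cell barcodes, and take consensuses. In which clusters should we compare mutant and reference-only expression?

Notice how many opportunities we've given error. Our non-carrier nuclei are those normal reads and markers, and a spurious molecule, perhaps a PCR chimera, can turn one into a discovery. We might analyse mutant expression in a cluster with no mutants.

Our nearest equivalent of the spores is the Illumina data, though it vouches only for a molecule's existence. So make a strict set, requiring each barcode and molecular identifier, or UMI, to appear together there for MTOR. Let that set decide which types carry the variant. It sacrifices real molecules, so return to permissive calls for expression, within those types only. And if mutant microglia survive? Labs disagree about them, so check their DNA before filtering them away.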